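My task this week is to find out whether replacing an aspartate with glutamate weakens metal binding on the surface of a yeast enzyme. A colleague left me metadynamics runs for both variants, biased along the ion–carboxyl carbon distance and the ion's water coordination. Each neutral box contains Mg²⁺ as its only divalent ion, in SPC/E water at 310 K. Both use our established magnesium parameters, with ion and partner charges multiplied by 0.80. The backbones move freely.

Could the shared factor distort this difference? It can when Mg²⁺ is compared with Ca²⁺, because 0.80 tends to underbind calcium at a carboxylate and hands magnesium an artificial lead of about 3 kJ/mol. That comparison requires a separate acetate calibration for each ion. Both of my boxes contain magnesium, however, and 0.80 describes it acceptably. I will keep the parameters identical and do the ordinary analysis.

First, I will confirm that the ion binds and leaves repeatedly, that its bulk water coordination is six, and that the profiles have stopped drifting. Magnesium sheds water slowly, so sampling deserves most of my attention.

Second, I will reweight each run to obtain the bound and unbound populations, Pb and Pu, counting ion–carbon distances below 0.4 nm as bound. I also need the accessible unbound volume, Vu.

Third, I will calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex) for each variant. At low ionic strength I, the activity coefficient for charge z follows log₁₀γ ≈ −0.52z²√I.

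Fourth, I will subtract the aspartate value from the glutamate value and estimate the uncertainty from blocks of the trajectories. A positive difference means that the substitution weakens binding.

Finally, I will move the cutoff outward to see whether including solvent-shared pairs changes the answer, and confirm that Mg²⁺–oxygen contacts sit near 0.21 nm. There are no backbone restraints whose influence needs testing.

If the difference clearly exceeds its uncertainty and survives the cutoff check, I will report it as the predicted effect of the substitution on magnesium binding. Otherwise, I will say that these runs do not distinguish the variants.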